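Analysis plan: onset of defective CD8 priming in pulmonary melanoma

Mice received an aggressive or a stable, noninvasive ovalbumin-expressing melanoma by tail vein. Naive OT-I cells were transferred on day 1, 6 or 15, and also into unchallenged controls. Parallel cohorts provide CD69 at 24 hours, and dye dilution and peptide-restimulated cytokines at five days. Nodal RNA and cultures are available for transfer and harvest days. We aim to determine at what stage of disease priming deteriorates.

The day 1 cohort encountered freshly injected, dying tumor cells, so strong priming there is probably an artifact. It will serve only as a positive control, since using it as baseline would confuse fading injection effects with disease progression.

The primary analysis will use day 6 cohorts whose nodes remain clear through harvest. Node status will rest on melanoma-transcript qPCR normalized to a housekeeping gene, thresholded on unchallenged nodes, calibrated with 1 to 1,000 spiked cells and confirmed by culture.

We will compare per-mouse CD69, division and IFNγ with the unchallenged and day 15 groups. We expect preserved activation but few IFNγ producers. This will count as incomplete differentiation without invasion, provided IL-4, IL-5, IL-9, IL-10 and IL-17 reveal no alternative fate. The same pattern with the stable line will indicate that progressive growth is also unnecessary. Ignorance will be inferred only if CD69 remains at baseline.

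Published findings are limited and inconsistent, so the analyst must verify this pattern separately for each line. These comparisons will not identify its mechanism.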